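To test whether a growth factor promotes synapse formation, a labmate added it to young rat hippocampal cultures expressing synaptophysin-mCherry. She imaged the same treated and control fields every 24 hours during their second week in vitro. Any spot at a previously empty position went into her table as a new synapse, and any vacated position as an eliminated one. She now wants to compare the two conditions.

Presynaptic puncta in immature axons, large ones included, can shift, split and merge in minutes. Her table therefore probably overcounts both events even if filtered by size, and a treatment that merely increases movement could appear to build synapses. She should count puncta per fixed volume with unchanged settings and compare net density change, 100 × (D₂ − D₁)/D₁, between conditions. Individual tracking belongs in recordings taken at 30-second intervals for up to 30 minutes. The size of the error in her cultures is unknown, so she should film both conditions.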